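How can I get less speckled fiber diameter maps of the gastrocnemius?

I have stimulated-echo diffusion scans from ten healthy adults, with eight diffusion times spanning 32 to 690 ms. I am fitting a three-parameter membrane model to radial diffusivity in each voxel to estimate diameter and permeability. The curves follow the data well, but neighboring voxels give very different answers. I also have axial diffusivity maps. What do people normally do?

Most people first remove a parameter by pinning free diffusivity, D0, to axial diffusivity (AD). In the random permeable barrier model, that probably puts D0 too high. Membrane time scale τ drops and membrane density ζ climbs, so diameter comes out low and permeability high.

Calibrate before you pin it. Run your three-parameter fit on each person's radial curve averaged across the muscle, and divide D0 by their mean AD above 50 ms. Then use D0 = cohort ratio × individual mean AD. The ratio should be near 0.9, though it may vary with protocol.

Your speckle arises because τ and ζ compensate for each other, so also restrict τ around those regional fits. Healthy legs suit 350–750 ms. Build 100 random dictionaries of 1,000 curves, with ζ of 0.1–3 and independent noise like yours, and keep each voxel's median best match.

Repeat with D0 10% higher and lower. If τ collects at its floor, suspect excessive D0. Also compare against random parameter draws, because they look convincingly like muscle. Use diameter for comparisons, as permeability now mostly hands back your D0 and τ limits.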